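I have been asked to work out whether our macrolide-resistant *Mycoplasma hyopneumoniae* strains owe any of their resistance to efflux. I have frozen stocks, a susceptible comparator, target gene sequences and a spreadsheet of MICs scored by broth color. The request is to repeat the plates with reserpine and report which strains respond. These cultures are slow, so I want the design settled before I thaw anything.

I should start with reserpine at 5 µg/mL. My instinct was to copy the standard 20, but that much impairs this organism's growth. I would see less acid, score a lower MIC and possibly report a pump that was never involved.

Am I giving up too much signal? Probably not, since 5 can bring certain macrolide MICs down by hundreds of times without slowing growth. Still, that is known only for a handful of related strains, so I need to check mine.

I'll expose roughly 10⁶ CFU/mL to 0, 5, 10 and 20 µg/mL, keeping solvent constant and omitting antibiotic. I want the top dose that turns on time, around day two. If even 5 is late, I'll go down. Then I need superimposable colony count curves, sampled daily to 96 hours.

Each strain's MIC plate gets inhibitor-only and vehicle-only wells. I'll divide the plain MIC by the reserpine MIC, flag consistent drops of fourfold or more, and read them against the sequences. For nonresponders I'll write "efflux not detected," because blockade may be partial.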